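Dear student,

A quick look at a blot can condemn a successfully redesigned plant immune receptor. Its recognition domain has been swapped, yet the old target still comes down with it. In fact, that association survives deleting the domain altogether, because the rest of the receptor supports it. An outcome with two sources can outlast the loss of either.

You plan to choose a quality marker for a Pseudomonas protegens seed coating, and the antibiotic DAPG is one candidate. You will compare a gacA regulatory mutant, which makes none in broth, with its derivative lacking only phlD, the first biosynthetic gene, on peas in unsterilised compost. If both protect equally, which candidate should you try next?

Like the domain swap, your deletion leaves most of the machinery standing, and something else may keep it productive. Protection is your persistent band. PhlD supplies phloroglucinol, but PhlABC can convert an outside supply into DAPG even without GacA. This probably happens around roots, though the evidence is indirect, so you might discard a useful marker.

Stay with DAPG for another round. Delete phlA in frame in the gacA background and compare all three strains in compost. Also grow them on agar with and without 50 µg/mL phloroglucinol, measuring DAPG by HPLC. If only the phlA mutant protects less and fails to respond to feeding, keep DAPG on your list.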